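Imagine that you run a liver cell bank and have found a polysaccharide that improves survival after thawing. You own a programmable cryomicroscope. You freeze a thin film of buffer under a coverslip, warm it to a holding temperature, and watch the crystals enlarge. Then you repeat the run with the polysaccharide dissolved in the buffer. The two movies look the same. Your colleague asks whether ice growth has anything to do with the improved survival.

Movies like these arise because large crystals grow at the expense of small ones, at a rate influenced by whatever lies between them. In your movies, that was concentrated buffer and polymer. In your storage vials, there are also cells. An additive that does nothing to ice alone can slow its growth when cells are present, and no microscope can reveal that if you leave them out.

So what do you do? First, wash some cells and split the suspension, adding the protective dose to one half and an equal volume of buffer to the other. Keep your two original solutions as well. Use the cell density you bank, and bracket it with others.

Second, give all four samples identical treatment. Keep the film thickness constant, freeze rapidly, and hold at −8 °C for 20 minutes. Average the ten largest grains in each polarized-light field, and do this for at least three independent preparations.

Third, work out two fractions. Put grain size with polymer and cells over grain size with cells only. Then put polymer only over buffer only. Why do we need cells only? Cells might just get in the way of the ice. If your first fraction falls clearly below one and below the second, you have cell-dependent inhibition. The formal test is the interaction in a two-way analysis of variance on log grain size.

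Fourth, verify it. Add sucrose to 60% by weight to each group, quickly freeze 6 μL between slides, and photograph every two minutes for 50 minutes at −8 °C. The combination should coarsen more slowly.

We know this behavior from just one polymer with red cells, so liver cells may differ. If you find it at banking density, tell your colleague that it may contribute to survival. If you don't, you finally have good grounds for doubting the mechanism.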